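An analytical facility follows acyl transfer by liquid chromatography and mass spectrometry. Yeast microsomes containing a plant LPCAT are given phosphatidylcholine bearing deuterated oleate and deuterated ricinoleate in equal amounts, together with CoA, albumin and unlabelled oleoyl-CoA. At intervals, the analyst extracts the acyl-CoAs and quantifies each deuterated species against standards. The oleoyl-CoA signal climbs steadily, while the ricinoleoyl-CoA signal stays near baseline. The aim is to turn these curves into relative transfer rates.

Taking the slopes as transfer rates could reverse the true preference, because each curve records formation minus destruction.

Let v be the transfer rate, A the amount of labelled acyl-CoA, k its hydrolysis constant and F the labelled free acid. After subtracting empty-vector background:

dA/dt = v − kA, and dF/dt = kA.

For oleoyl-CoA, albumin keeps k small, so the slope of A approximates v. Yeast thioesterases attack ricinoleoyl-CoA about five times faster even without albumin, and neither albumin nor unlabelled oleoyl-CoA offers it much protection. Its amount therefore stays near the low value v/k while F accumulates. Adding the equations eliminates k:

d(A + F)/dt = v.

Accordingly, quantify each deuterated free acid in the chloroform phase as well as its CoA ester in the aqueous phase and protein precipitate. Sum them in moles and compare the initial slopes.

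This derivation assumes that F comes from acyl-CoA, an intermediate that is inferred for ricinoleate. A phospholipase would add a CoA-independent term. Test for it with the CoA scavenger DTNB in excess over free thiols, which should leave only traces of either product if that term is negligible.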